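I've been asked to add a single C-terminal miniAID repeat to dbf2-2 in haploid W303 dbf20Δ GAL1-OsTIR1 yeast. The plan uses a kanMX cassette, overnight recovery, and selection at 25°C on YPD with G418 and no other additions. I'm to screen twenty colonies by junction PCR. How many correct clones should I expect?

The obvious fear is premature degradation, but glucose represses GAL1-OsTIR1 and the plates contain no auxin.

What bothers me more is that I'm lengthening an already compromised protein on which the cell wholly depends. Extra residues can get in the way of a protein's contacts whether or not they ever do their intended job. I remember that even a small tail tag can abolish the current from a light-driven rhodopsin pump, possibly by hampering its action or its journey to the cell surface. Here the carrier is mutant Dbf2, with no Dbf20 to cover for it, so a loss of activity would appear as a failed transformation.

I should expect no correct clones. In this background, C-terminal miniAID is lethal uninduced, with one repeat or three, probably because the kinase becomes too feeble. Any survivor is suspect for mistargeting or a suppressor.

I'll propose putting in CDC14-TAB6-1 first and sequencing it. This dominant allele eases Cdc14 release, downstream of Dbf2. Then I'll use three repeats, since that version grows well with the bypass and still stops proliferating on galactose plus auxin.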